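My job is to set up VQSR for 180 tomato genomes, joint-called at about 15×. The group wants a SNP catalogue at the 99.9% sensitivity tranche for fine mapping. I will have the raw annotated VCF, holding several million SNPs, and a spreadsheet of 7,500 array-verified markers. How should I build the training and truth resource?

Having too few variants to fit a model is the standard worry, but millions of SNPs are ample. What gives me pause is that I would be borrowing trust from another assay. Knowing that something exists doesn't tell me that my instrument sees it clearly, and a classifier shown murky positives probably learns to let noise through.

My positives are the array sites, and the model will see them through our read annotations. Any that map badly become examples of good calls, and the tranche permits only seven or so to be rejected. I would probably hand over a catalogue padded with false SNPs for people to chase.

So the markers must first pass hard filters in our own data. I'll pull their records from the raw VCF and drop any with QD < 2, FS > 60, MQ < 40 or SOR > 3, after plotting those annotations to check the limits. I'll count the remainder, supply them as both training and truth with a prior of 13, and recalibrate the unfiltered callset.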